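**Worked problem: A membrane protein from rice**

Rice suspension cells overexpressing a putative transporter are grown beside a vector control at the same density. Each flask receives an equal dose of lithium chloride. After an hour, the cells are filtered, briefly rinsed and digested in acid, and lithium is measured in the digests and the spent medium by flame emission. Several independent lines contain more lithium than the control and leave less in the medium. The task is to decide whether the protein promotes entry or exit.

The natural first move is to read greater accumulation as import, and here that reading is sound. It becomes unsafe when cells rapidly turn a substrate into products that the assay overlooks. Phenolics, for example, are stored as glycosides, and an exporter may deplete those stores while the free compound increases. Lithium is an elemental ion that cannot be conjugated, and flame emission of a digest counts it wherever it was held in the cell. The usual calculation therefore applies.

Multiply each lithium concentration by its sample volume to find the moles in cells and medium. Check that the two amounts together account for the dose equally well in every line. Then divide the cellular amount by their sum, and compare this fraction across replicate flasks.

A larger cellular share, matched by a loss from the medium, supports the conclusion that the protein promotes net lithium import under these conditions. The existing measurements answer the question, and no search for derivatives is needed.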